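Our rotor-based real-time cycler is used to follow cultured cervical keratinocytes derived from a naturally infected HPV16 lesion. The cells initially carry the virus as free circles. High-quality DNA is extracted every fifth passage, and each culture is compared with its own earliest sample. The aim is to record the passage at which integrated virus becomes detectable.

Most people would track one short E2 target, but it cannot register breaks outside its primers.

1. Span E1 through L1, late genes included, with five adjoining 1–2 kb amplicons, so that almost any break there interrupts one.
2. Quantify each against its own standard curve, since long products vary in efficiency.
3. Divide by a similarly long E6/E7 reference, which integration usually preserves.
4. Follow the lowest ratio, because averages hide single breaks.
5. When it falls below 0.9 and outside early-passage scatter, sequence the junction, since deleted episomes also lose signal.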